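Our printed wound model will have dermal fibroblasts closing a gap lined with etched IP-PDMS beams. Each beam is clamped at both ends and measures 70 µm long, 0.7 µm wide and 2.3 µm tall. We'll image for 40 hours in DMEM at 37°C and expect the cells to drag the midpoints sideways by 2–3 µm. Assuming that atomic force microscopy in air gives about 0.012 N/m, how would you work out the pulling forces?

I would recalibrate in medium before converting anything. These beams measure around six times less stiff once immersed, so expect nearer 0.002 N/m. Your air figure would make the fibroblasts seem sixfold stronger, whereas a modelled stiffness would be roughly three to eight times too low.

1. Print and etch matching beams on a substrate edge, and mount it at 90° in DMEM so that the probe follows the fibroblasts' pulling direction.
2. Calibrate a tipless cantilever with a stiffness k_c near 0.005 N/m.
3. Acquire slow force curves on the substrate and at midspan, initially using a 1.2–2 nN setpoint and 3–8 µm of piezo travel.
4. Take S as the substrate slope divided by the beam slope. With cantilever tilt θ, calculate k = k_c/[(S − 1)cos²θ].
5. Repeat at 37°C over the 40 hours, during which you should see little drift.

Pulls as large as yours might stiffen the beams by stretching them, so continue the wet curves out to 3–4 µm of deflection. If they stay straight, multiply each midpoint deflection by k. If they curve, look up each force on the wet curve.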